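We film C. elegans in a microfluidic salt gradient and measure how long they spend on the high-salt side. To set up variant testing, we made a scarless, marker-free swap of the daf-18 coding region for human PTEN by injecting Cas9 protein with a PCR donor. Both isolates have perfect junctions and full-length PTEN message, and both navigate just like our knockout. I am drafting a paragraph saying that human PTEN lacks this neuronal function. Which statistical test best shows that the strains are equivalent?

Accepted answer: No test would justify that paragraph. Your swap leaves PTEN between the worm gene's promoter and 3′ UTR, where it can look dead despite being transcribed. One copy can support salt seeking when the locus is arranged differently, and using a chip does not remove a problem in the strain.

Remake the allele as daf-18 promoter, GFP::T2A, in-frame PTEN with stop codon, and unc-54 3′ UTR, followed by a loxP-flanked cassette for neomycin resistance and pharyngeal GFP. Give up on being marker-free and keep the cassette. The individual contributions of these parts are unknown, so changing the UTR alone is a gamble. This rests on one gene, and a protein shortage is suspected but has not been demonstrated.

Film the new line, wild type and a matched null on the same day, treating separate chip runs as replicates. Even partial recovery is usable if it clearly exceeds run-to-run variation. If you see none, try extrachromosomal overexpression in the relevant neurons before blaming the protein.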